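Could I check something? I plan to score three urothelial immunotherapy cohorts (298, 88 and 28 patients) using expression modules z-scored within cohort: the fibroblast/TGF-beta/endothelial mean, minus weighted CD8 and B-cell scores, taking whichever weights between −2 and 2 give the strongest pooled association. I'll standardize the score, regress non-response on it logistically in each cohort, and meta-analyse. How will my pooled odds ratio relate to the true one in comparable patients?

Let's ask what separates these 414 patients from comparable future ones. Their outcomes choose the weights, and then those same outcomes grade the score. We would normally expect sampling errors to average out in a meta-analysis, but here we select whichever weights make the pooled error most favourable. Standardizing and fitting each cohort separately cannot undo that, and the small cohorts provide no independent validation because they helped choose.

How large is the effect? If about a quarter respond, the standard error of the log odds ratio per standard deviation is roughly 0.12. Two free weights add roughly two to the association's chi-squared statistic by chance. With no real signal, we could readily get an odds ratio around 1.15 to 1.2, with too many nominally significant results. With a moderate signal, we might report roughly 1.5 for a score that delivers about 1.4 in new patients. So tuning two weights is unlikely to manufacture a strong association, but it could decide a borderline one.

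We might also worry that other weights would erase or reverse the association. Across −2 to 2, the immune terms change sign and can outweigh the stromal term, so we are comparing biologically different scores. Disagreement between those extremes would be unsurprising, while nearby weights should give highly correlated scores and similar results. That local stability would not remove the selection bias.

We should therefore expect your pooled odds ratio to overstate the true association, lying too far from 1, with an overconfident interval and a p-value that is too small. To correct it, we can bootstrap within cohorts, repeating the whole weight search each time, and subtract the estimated optimism from the log odds ratio. Permuting outcomes within cohorts, again repeating the search, gives a valid p-value. The cleanest estimate would come from freezing the weights and testing an untouched cohort.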